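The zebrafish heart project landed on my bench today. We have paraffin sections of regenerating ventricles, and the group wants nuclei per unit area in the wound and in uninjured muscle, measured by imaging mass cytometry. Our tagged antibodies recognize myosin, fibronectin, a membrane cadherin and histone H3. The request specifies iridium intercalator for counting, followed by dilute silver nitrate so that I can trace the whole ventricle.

Could the stain for area interfere with the stain for counting? Here it could. Silver added after iridium can deposit flakes of the two metals together, and 10 µM is enough. Those flakes might be counted as nuclei, whether or not I ever open the silver image. I am crossing silver off the request.

The antibodies can supply the area instead, with myosin covering muscle, fibronectin covering the wound and cadherin adding cell borders. I will rescale each as (intensity − low)/(high − low), using its 0.5th and 99.5th percentiles as the limits. After clipping the values to the range zero to one, I will average whichever channels stain well in fish. That picture, paired with iridium, goes into segmentation.

At the bench, this means two Tris-buffered saline washes after the antibodies, ten minutes of intercalator, one five-minute buffer wash, a dip in doubly distilled water and overnight drying at room temperature. Before reporting densities, I will confirm that the iridium objects also show histone H3.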